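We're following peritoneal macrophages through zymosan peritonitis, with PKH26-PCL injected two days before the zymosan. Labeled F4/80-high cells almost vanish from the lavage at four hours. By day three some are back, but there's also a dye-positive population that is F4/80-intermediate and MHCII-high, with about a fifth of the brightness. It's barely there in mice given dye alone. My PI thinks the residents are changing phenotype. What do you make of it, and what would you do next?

My best bet is that the dim cells are recruited monocyte-derived macrophages that acquired dye by eating labeled residents or leftover aggregates. The early loss fits the macrophage disappearance reaction, in which residents clot, adhere to the omentum or die. The bright returners are probably survivors.

Your PI could be right, since two or three divisions would give that brightness, but dye alone can't establish origin. Expansion of the small, pre-existing MHCII-high population is also possible.

1. Start by staining for Tim4, CD102, CCR2, Ly6C and Ly6G at baseline, four hours, and days one, three and seven. Dim cells that are CCR2-positive and lack Tim4 and CD102 favor recruitment. Check your existing files for dye-positive neutrophils too, as these would show secondary uptake.
2. Test origin directly by transferring about a million purified, labeled CD45.1 residents intraperitoneally into CD45.2 hosts before zymosan or saline. Dye-positive host cells demonstrate transfer, while donor cells becoming F4/80-intermediate and MHCII-high support conversion. Both may occur.
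3. If congenics aren't available, use Ccr2 knockouts or anti-CCR2 depletion. Loss of the dim population would support monocyte origin, although the inflammation also changes.

Collect the omentum alongside each lavage, because washing misses adherent residents, and compare absolute counts, since the influx distorts percentages.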